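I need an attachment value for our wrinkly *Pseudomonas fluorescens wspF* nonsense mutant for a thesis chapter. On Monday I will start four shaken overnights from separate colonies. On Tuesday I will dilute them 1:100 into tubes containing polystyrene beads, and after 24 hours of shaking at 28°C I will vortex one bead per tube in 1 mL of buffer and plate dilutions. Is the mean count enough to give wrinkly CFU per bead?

Monday's shaken overnight already gives smooth variants, probably suppressors escaping the cost of matrix, time to spread, and beads will not reliably exclude them. Plate Tuesday's dispersed inocula as well as Wednesday's harvests, scoring both morphotypes. Compare smooth / (smooth + wrinkly) between the days, and report it alongside total CFU. Calculate wrinkly CFU as wrinkly colonies × dilution factor × 1 mL / volume plated. Plan for roughly 20–40% smooth, enough to inflate an unsorted count up to 1.7-fold. Support for that range is narrow, so rely on your own plates.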